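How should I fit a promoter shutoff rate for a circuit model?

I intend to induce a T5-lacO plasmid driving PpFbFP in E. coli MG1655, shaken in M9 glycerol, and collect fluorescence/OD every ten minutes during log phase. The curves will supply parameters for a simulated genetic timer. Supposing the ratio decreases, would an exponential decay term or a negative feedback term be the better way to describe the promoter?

Change the reporter before fitting either. Under those conditions, PpFbFP fluorescence/OD declines steadily, as does EcFbFP's, while YFP and iLOV hold nearly constant. Your timer model would inherit a shutoff rate that depends on the reporter.

Replace PpFbFP with iLOV, and grow it beside a YFP version with the same promoter, vector and host on one well-aerated plate. Subtract nonexpressing cells' fluorescence/OD in each channel and compare the log-phase trends. If they disagree, measure mRNA before modeling. If they agree, fit the iLOV data, omitting the shutoff term when both are flat.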